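About 5 µM of kinase inhibitor, added on purpose to every tube: that is what stayed with me from reading about APC. This protein boosts the ubiquitin tagging of β-catenin, but at full kinase activity the purified reaction runs so well unaided that APC variants are hard to distinguish. Handicapping it spreads them out.

I also read about sounds emitted by the inner ear. In elderly mice, these can hold up despite heavy losses of the outer hair cells they supposedly report on. Nobody is sure why, though the remaining cells may be sufficient. What links the two, for me, is an output that looks healthy with much of its usual support missing.

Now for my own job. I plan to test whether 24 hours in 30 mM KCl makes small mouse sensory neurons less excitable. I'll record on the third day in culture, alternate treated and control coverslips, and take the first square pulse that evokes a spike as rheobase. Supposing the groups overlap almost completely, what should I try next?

Before lengthening the treatment, I should ask whether my test leaves too much slack. An instantaneous current jump probably recruits sodium channels before they can inactivate, flattering a weak neuron much as full kinase activity flatters a weak variant. The spike, like the ear's emission, would say little about how much has gone. I could abandon a real effect.

My equivalent of the inhibitor is a slow ramp. I couldn't have deduced that from the reading, but ramp rheobase is known to rise after prolonged depolarization, usually without a clear change in step rheobase. The inactivation I'd normally avoid is probably the useful handicap.

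So every cell will get both shapes, with ramps fixed at 1 s and peaks climbing by 10 pA to at most 1 nA. If a cell ignores ramps but answers steps, I'll keep it as a nonresponder, because discarding it would shrink the effect. I'll also count spikes at two, three and four times step rheobase.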